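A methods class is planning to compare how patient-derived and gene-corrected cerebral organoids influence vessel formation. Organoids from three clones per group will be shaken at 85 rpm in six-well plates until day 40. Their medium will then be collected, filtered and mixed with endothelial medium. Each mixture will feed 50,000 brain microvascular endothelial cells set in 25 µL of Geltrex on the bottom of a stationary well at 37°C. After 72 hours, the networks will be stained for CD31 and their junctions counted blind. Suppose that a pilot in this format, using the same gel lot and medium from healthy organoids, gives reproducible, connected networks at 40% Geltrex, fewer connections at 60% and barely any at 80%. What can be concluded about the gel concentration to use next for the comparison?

The pilot points to 40%, so I want to see whether anything would stop that result carrying over to the comparison.

Could such a dilute gel break up? The shaking applies only to the organoids, while the endothelial cells sit in a stationary well, and the pilot already produced reproducible networks there. Variation in protein content between lots might matter, but the lot is the same. Organoid medium could alter the gel or supply its own growth factors, but the pilot included that medium too.

Next I wonder where the cells end up. In a softer gel, some could settle before it sets and connect near the bottom. That would limit a claim about three-dimensional vessel growth, but both groups would share the format, and junction counts could still compare their effects on network formation. I also cannot say why the denser gels performed worse, since stiffness, pore size and ligand density change together. Choosing a working concentration does not require that explanation.

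Might 40% be so permissive that it hides a difference? If patient medium promotes connections, a ceiling is possible, but nothing stated suggests that the counts are saturated. If it impairs them, a reliable network gives room to see the loss. Moving to 60% would sacrifice some of that room for a speculative gain, and 80% would leave almost nothing to lose. Something below 40% might work too, so I can call it only the best concentration tested.

I would use 40% Geltrex from the same lot for both groups, keeping the pilot conditions. I am confident that it is the best-supported choice, and I expect gene-corrected medium to give connected networks much like those in the pilot. Whether patient medium changes them is the open question the class can now test.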